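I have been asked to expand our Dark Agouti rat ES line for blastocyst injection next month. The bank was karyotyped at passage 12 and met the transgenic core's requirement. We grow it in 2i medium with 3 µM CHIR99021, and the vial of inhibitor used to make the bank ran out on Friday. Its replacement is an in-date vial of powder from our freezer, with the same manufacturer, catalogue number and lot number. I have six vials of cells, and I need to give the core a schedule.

First I need to decide whether the replacement inhibitor adds any work. It would if it came from another supplier. CHIR99021 of similar stated purity from a different source can double aneuploidy or worse in rat ES cells within about three passages, while the cultures grow normally. In that case I would keep the bank frozen, split one thaw between the two products for at least three passages, and compare karyotypes before switching. Testing a new lot from the same supplier would also be sensible, though that is an extrapolation.

This vial, however, is from the very lot in which the bank was grown and karyotyped. The source has not changed, and a split culture would compare a batch with itself. I can expand the cells as usual.

1. I will dissolve the powder in DMSO according to our normal recipe, freeze aliquots, and make medium at 3 µM.
2. I will thaw one vial of cells and leave the other five in storage.
3. I will passage about every 48 hours, watch for differentiation, and run our routine mycoplasma test. I will keep the expansion short.
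4. Once there are enough cells, I will freeze injection vials and send a sister culture for G-banding. This is our normal check before injection, since chromosomes can be gained or lost in any culture.
5. I will file the report with the passage number and the inhibitor's supplier and lot, and check the fraction of normal 42-chromosome spreads against the core's requirement.
6. If the cells pass, I will thaw an injection vial a few days before the session. If they fail, I will return to the bank.

I will tell the core to allow about a week for expansion, plus the cytogenetics turnaround and a few days for recovery. I can thaw on Monday.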